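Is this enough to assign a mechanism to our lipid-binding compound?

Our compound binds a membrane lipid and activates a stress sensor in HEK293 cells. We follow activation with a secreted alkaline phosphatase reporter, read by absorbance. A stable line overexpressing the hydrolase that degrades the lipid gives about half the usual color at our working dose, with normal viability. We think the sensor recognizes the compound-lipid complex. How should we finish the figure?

Most people would first add a catalytically dead hydrolase and, if the signal returned, declare the case closed. However, an active enzyme can disturb its whole pathway and halve a reporter nonspecifically while cells stay healthy. Neither the dead enzyme nor viability excludes that, so your result is inconclusive for now.

What you need is a change in potency confined to compounds that bind this lipid. When little target is occupied, the complex is about [drug][target]/Kd, with Kd the dissociation constant, so target abundance should set the dose required.

1. Knock out the main enzyme consuming the lipid. A buildup can be easier to interpret than a shortage. If there is a pathway model, choose a change that spares adjacent intermediates.
2. Titrate every line from zero toward saturation, staying below inhibitory doses. Measure reporter production per cell once its rate first steadies. Untreated wells reveal signaling by the lipid alone.
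3. Inspect the raw plateaus, then set each line's minimum to 0 and maximum to 100. Fit y = 100/(1 + (EC50/dose)^h) for the midpoint EC50 and slope h. Test shared against separate EC50s with an extra sum-of-squares F test.
4. Do the same with drugs that trigger your sensor through other targets, and with a related sensor. Spend your effort here, because severe depletion could also lower the plateau, and these controls distinguish that from general dampening.
5. Rescue the knockout. If the sensor drives its own expression, repeat with it under an unrelated promoter.

If EC50 moves while curve shape and controls stay put, you have support for lipid dependence, though not proof of binding. If scaled curves coincide and the controls fade too, the effect is general.

This approach comes from one bacterial system and has a mixed record in other labs. Some pools barely budge, so check yours by lipid analysis.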